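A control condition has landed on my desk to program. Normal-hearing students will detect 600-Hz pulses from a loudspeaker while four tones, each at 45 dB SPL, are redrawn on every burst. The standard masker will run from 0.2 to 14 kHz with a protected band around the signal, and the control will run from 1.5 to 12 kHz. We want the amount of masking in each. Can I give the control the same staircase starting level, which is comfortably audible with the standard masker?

Going from six octaves to three makes me pause, because thresholds can climb by about 20 dB when a sparse random-tone masker is narrowed around the signal. If the control ran from 0.2 to 1.5 kHz, I would leave room for that rise.

Here, though, the lowest possible masker tone is 1.5 kHz, which is more than an octave above 600 Hz. The narrowing removes all the tones from the signal's neighbourhood. Bench experience is that a band so far away barely masks, so I expect thresholds close to those in quiet. A starting level that is easy to hear with the standard masker should be easy to hear with this one too.

I will interleave the standard, control and quiet tracks in each student, then subtract the threshold in quiet from each masked threshold to get the amount of masking. The usual step sizes and stopping rule can stay as they are. I will program the control with the existing starting level and no extra allowance.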